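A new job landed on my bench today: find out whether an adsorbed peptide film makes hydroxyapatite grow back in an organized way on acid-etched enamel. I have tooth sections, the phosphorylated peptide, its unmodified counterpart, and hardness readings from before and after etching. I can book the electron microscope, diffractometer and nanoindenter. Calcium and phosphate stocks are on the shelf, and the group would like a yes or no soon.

The mineral I will eventually image can get there by two routes. It can grow from the surface under the film's direction, or form spontaneously and accumulate on whatever is present. Mixing a strong buffer to save time probably favors the second route. Coated and bare sections could then look equally disordered, even with trace fluoride, and I would reject a film that works. The medium and the duration are therefore my biggest decisions.

1. I will use artificial saliva and write down its composition. Concentrated buffer will only be a comparison arm.

2. I will hold each medium without enamel at 37 °C for a day, looking for sediment and following extinction at 405 nm. A rise suggests bulk precipitation, and a later fall may mean crystallization. If it precipitates, I will lower calcium, phosphate or pH and check again, since even halving the concentrations may not be enough.

3. I will pilot bare and unmodified-peptide sections, preferring a medium that adds little mineral to either.

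4. I will renew the medium daily and remove sections at about days three and six. Conversion in a tube takes tens of minutes, but repairing a surface takes days.

5. I will look in cross-section for aligned crystals continuous with the enamel. Hydroxyapatite diffraction peaks cannot settle this, because a jumbled crust gives them too.

6. I will indent the surfaces and calculate hardness recovery as (treated − etched)/(sound − etched). Good repair should approach one, with controls near zero.

If disorder appears everywhere, I will question the bath first. If only the coated sections carry a thin aligned layer, I will incubate longer.

The support for all this is narrow and in vitro, and inhibitors in saliva may matter alongside supersaturation. My pilot will have to show whether these starting conditions suit our peptide.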